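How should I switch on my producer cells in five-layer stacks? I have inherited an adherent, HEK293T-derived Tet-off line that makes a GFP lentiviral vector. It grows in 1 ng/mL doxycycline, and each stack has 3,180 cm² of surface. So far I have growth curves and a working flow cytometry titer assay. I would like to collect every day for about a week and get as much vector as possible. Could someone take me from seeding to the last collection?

At 1 ng/mL, ordinary medium changes remove enough doxycycline to start production, so you can drain and refill without any rinse. The concentration left is:

Starting concentration × retained volume / (retained volume + fresh volume).

If your stack retains 12 mL and you add 600 mL, about 0.02 ng/mL remains, ignoring drug inside the cells. The next change lowers it again.

A PBS wash is tempting, but it tends to make the week's yield smaller and less repeatable. The probable reason is that 293T cells attach weakly, and rinsing loosens a layer that has to survive many collections.

1. Seed about 20,000 cells/cm², or 64 million per stack. Poly-L-lysine coating is unnecessary.
2. Grow for 96 hours with doxycycline.
3. Drain gently. Do not rinse, even with medium.
4. Straight away, slowly add warm, doxycycline-free complete medium at 0.16–0.24 mL/cm², roughly 510–760 mL for you.
5. Level the liquid between layers and incubate.
6. After 24 hours, discard the medium and replace it.
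7. Collect and refeed at 48 hours, then every day until cells are coming off substantially.

Measure infectious titer and floating cells in each collection. Judge replicate stacks by the sum of (titer × harvest volume) divided by growth area, because a strong early titer can hide a poor week. Choose your fill volume by that total too, since more medium may only dilute the vector. If you move to ten layers, confirm the yield there, and allow for about a quarter less per area than a single layer gives.

The evidence is limited to one producer pool, so the size of the benefit is uncertain. Run rinsed and unrinsed vessels side by side if you have a different line, use much more doxycycline, want only early collections, or see slow induction with an intact layer.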